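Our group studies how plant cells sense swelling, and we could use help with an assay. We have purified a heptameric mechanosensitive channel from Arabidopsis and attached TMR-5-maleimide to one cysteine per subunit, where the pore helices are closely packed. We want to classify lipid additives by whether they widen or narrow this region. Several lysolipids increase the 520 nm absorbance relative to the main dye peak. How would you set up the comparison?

The usual first move is to count every additive that boosts the 520 nm dimer band as narrowing the pore. That could invert your classification. Rhodamines must lie face to face to form these dimers, and a cramped bundle can prevent this when the tether is so short. Widening may release them to stack.

Base the classification on homo-FRET, the energy transfer between identical dyes that lowers anisotropy when they are close.

1. Prepare channels with 0.05 and 0.5 dye per subunit.
2. Titrate each lipid into both, measuring all four vertical and horizontal polarizer combinations. Calculate r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH.
3. Require nearly constant r in the lightly labeled channels, since lipids might affect the dye directly.
4. Verify that mean lifetime is unchanged by labeling level or lipid, because a shorter lifetime also raises r.
5. Score increasing r in heavily labeled channels as widening and decreasing r as narrowing.

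Little is known about how widely reversed stacking occurs. Use known open and closed preparations to learn what the band marks in your channel.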